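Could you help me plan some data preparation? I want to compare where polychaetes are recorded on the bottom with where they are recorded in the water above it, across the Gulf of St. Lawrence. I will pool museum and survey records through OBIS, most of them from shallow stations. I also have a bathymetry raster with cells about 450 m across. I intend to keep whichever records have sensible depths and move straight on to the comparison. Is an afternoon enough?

What catches my eye is that you will match pooled, mostly shallow records to cells hundreds of metres wide. In northern European seas, that puts about half of the records with a depth beneath the seafloor, although a coarse contour check rejects very few. Keeping only "sensible" depths could therefore reshape your comparison. The size of the loss isn't established for your gulf, and labs differ in their results, so spend the afternoon measuring it.

1. Pick records with a depth at random. Tally known bottom-living taxa and all others before and after filtering by cell. A big decline in either tally means a major change.
2. In the whole dataset, choose a meaningful contour and exclude records reported deeper than it but lying on its shallow side.
3. Compare the other depths with their cells, allowing for reported accuracy. Mark each as planktonic, benthic or below the seafloor.
4. State the losses from steps 2 and 3 individually.

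Don't delete the below-seafloor worms, since a valid sample can fail. Flag them, and run your comparison on the other two classes.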